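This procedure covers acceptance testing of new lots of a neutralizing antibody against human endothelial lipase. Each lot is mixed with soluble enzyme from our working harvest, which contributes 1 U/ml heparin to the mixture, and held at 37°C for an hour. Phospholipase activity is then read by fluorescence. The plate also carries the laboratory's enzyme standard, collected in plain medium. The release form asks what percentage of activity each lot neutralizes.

1. Prepare the antibody-free control from the working harvest, at identical dilution. Its heparin can make the lipase decay nearly twice as fast, so comparison with the plain standard would flatter weak lots, even with starting activities equalized.
2. Keep that control beside the antibody tubes for the whole hour, because a chilled control escapes most decay.
3. Record neutralization as 100 × (1 − antibody slope / control slope), after subtracting blanks. This credits the antibody only with additional loss.
4. Track both enzyme stocks over time once, since heparin's destabilizing effect is only sparsely documented.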